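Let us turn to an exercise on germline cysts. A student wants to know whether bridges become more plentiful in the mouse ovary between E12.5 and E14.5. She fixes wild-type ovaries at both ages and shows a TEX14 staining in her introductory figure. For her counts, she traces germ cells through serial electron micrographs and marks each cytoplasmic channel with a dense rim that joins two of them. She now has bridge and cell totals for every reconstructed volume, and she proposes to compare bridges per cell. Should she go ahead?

Yes, she should. These ages cause trouble when a bridge must carry TEX14 to be counted, because that protein arrives gradually and is missing from about half of bridges at E12.5. The later ovary then looks better connected simply because its bridges have matured. But look at where her numbers came from. She identified bridges by their structure in the electron microscope, where they are visible with or without TEX14. She can divide bridges by germ cells for each ovary and compare the two ages just as she proposed.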